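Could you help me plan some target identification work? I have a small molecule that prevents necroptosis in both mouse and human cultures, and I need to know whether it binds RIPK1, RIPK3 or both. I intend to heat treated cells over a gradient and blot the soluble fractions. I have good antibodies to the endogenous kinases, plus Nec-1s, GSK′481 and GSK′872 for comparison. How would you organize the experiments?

Order recombinant RIPK3 kinase domains for both species now, and base your RIPK3 conclusion on them. GSK′872 binds and inhibits the purified protein, but you should expect its curve in heated mouse or human cells to overlap with vehicle. Without a responding control, your design could make a dual inhibitor look RIPK1-selective.

1. Melt 6–12 µg protein in 25 µl with SYPRO Orange, from 25 to 80 °C at 1 °C per minute. Compare melting temperatures for vehicle, 30 µM GSK′872 and threefold dilutions of your molecule from 30 µM.
2. Measure ADP production after four hours with 10 nM RIPK3 and 10 µM ATP, taking 1 µM GSK′872 as full inhibition.
3. Keep your cell experiment for RIPK1, using Nec-1s in mouse cells and GSK′481 in human cells.

If GSK′872 works in both purified assays and your molecule works in neither, it probably spares the RIPK3 kinase domain. The cellular evidence comes from few cell types, and other ligands may behave differently. You can reprobe your blots for RIPK3, but only a reproducible shift would be informative.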